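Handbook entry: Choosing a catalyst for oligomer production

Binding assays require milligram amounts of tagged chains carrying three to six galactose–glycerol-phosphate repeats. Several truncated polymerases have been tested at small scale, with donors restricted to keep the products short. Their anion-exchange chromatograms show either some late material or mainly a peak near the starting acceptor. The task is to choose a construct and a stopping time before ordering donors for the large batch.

Base this choice on a gel of the products. Each galactose pulls a short chain earlier on the column, and each glycerol-phosphate pushes it later. Even five complete repeats can leave it almost where it began. Ranking by late peak area could therefore reject the construct that makes exactly what you need.

1. Prepare short standards by alternating single transfers, using mutants with one working transferase domain. Filter out the enzyme between steps so that additions stay controlled.
2. Check that these separate from acceptor on 25% polyacrylamide. If neighboring lengths merge, you can specify only a size range.
3. Run a time course for each construct, starting from 25–50 nM enzyme, 50–250 µM acceptor and 5 mM of each donor. Use wild type to adjust the timing, and keep enzyme low to discourage acceptor-free chains.
4. Add no-enzyme, no-acceptor and single-donor reactions to identify starting material, self-started polymer and single additions.
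5. Combine each quenched aliquot with an equal volume of 2 M sucrose and run it with unreacted acceptor and standards. Include the earlier donor-restricted samples, whose products are especially likely to have been hidden.
6. Record fluorescence, then stain with Alcian blue and silver. The stain is the proven readout, while fluorescence should help find very short chains and exclude untagged ones.
7. Count only acceptor-dependent ladders or smears distinct from acceptor and single additions. Choose the construct, donor supply and time that put the most tagged material in the target range.
8. Repeat that condition at small scale before ordering, and monitor the large batch by gel too. A column fraction apparently containing leftover acceptor may hold your product.

Anion exchange remains useful for checking single transfers and detecting overgrown polymer. Its blind range is documented for just one polymer family and column type, so inject your standards to locate it on yours.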